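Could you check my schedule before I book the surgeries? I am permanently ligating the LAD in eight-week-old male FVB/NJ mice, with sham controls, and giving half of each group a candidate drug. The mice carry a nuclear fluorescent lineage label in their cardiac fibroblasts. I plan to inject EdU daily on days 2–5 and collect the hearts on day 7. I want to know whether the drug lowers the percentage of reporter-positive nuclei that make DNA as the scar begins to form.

Your schedule suits your question. First-week injections are misleading in this model when the cells being scored are cardiomyocytes. Their DNA synthesis peaks around days 12–15, and because each EdU dose labels only briefly, an early course captures about a tenth as much or less. Your reporter marks fibroblasts, which proliferate most strongly in the first week, so go ahead as planned.

1. Randomize the mice to drug or vehicle, and spread both treatments across surgery days.
2. Inject 200 µg EdU intraperitoneally at the same hour on days 2, 3, 4 and 5. Harvest every heart on day 7.
3. Cut five sections, 500 µm apart, beginning at the ligature. Take matching levels from the shams.
4. Develop the EdU and add a nuclear counterstain. Copper in the click reaction can dim fluorescent proteins, so test a spare section and detect the reporter with an antibody if necessary.
5. Have someone blind to treatment outline the infarct, border and remote zones. For each zone, calculate 100 × nuclei positive for both EdU and reporter / all reporter-positive nuclei.
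6. Set the number of fields in advance. Relative counting error is about 1/√k for k positive nuclei, so 100 positives gives about 10%. That should be easy to reach in the injured zones.
7. Compare drug with vehicle using one value per mouse per zone, and report the difference with its confidence interval.

Expect plentiful labeling in and around vehicle-treated infarcts and little in shams. If an infarcted heart has no labeled cells of any kind, check the injections and staining before crediting the drug. A lower percentage in treated mice can then be read in the ordinary way, as less fibroblast DNA synthesis during early scar formation.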